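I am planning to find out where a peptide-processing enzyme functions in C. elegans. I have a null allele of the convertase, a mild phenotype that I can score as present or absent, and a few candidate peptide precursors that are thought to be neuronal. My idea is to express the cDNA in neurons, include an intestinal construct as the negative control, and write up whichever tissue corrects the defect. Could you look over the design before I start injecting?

I would make two main changes. Use non-transgenic siblings as your negative control, and let tissue-specific removal decide where the enzyme is needed.

Your intestinal construct might work. Convertases occasionally rescue from outside the tissue that makes their substrates, possibly because they are released from cells. For insulin-dependent dauer formation, the gut can be as effective as neurons or more so. Don't count on that, though. The support is slim, labs get different answers for reasons not understood, and full rescue from just one neuron class is quite ordinary. You will have to find out for your phenotype.

Start by strengthening the mild defect through deletion of a redundant ligand. Your null probably loses both activating and inhibiting peptides. Next, establish where the enzyme and each precursor are expressed, using separate reporters in their genomic context.

Inject constructs for the precursor-producing cells, the enzyme's other native tissues, and a tissue that does not normally express it. That last construct asks whether it can act remotely. Confirm that the promoters are specific by using them to rescue a cell-bound protein, such as the pathway's receptor.

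For every line, work out (M − T)/(M − B). Here M is the fraction affected among double mutants, T among transgenics and B among animals lacking only the ligand. Zero means no rescue and one means full rescue. Rank tissues only after comparing transgene expression.

Should a remote tissue work, cross in precursor deletions to learn whether it depends on your candidates. Examine tagged precursor from the rescued worms on blots, including enzyme-null and uncleavable samples. Disulfide-linked products need both reducing and non-reducing conditions, since an end tag can overlook an uncut distal site once the chains separate.

Finally, excise the endogenous gene from each candidate tissue and verify rescue with single-copy insertions. Begin building those strains now, because your conclusion will rest on them.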